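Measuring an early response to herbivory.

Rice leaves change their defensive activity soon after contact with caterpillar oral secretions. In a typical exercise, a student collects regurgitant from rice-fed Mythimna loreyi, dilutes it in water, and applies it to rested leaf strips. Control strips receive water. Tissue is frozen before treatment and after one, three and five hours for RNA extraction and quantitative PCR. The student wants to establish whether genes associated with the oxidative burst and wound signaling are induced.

Whether secretions need processing depends on the readout. When peroxide from leaf strips is measured with luminol, crude secretions suppress the emitted light and should first be dialyzed. Here the measurement is of transcripts in extracted RNA. No luminol reaction is involved, and crude regurgitant is suitable. It also retains small elicitors that dialysis could remove.

Extract RNA from independent biological replicates, check its quality, remove genomic DNA, and reverse-transcribe equal amounts. Amplify the target genes together with reference genes that are stable under the treatment, including controls without template and without reverse transcriptase.

For each sample, calculate ΔCt as the target Ct minus the reference Ct. Subtract the mean ΔCt of water-treated strips harvested at the same time to obtain ΔΔCt. Provided that amplification efficiencies are close to 100%, relative expression is 2^(−ΔΔCt). Matching the times matters because cutting alone alters defense gene expression.

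Perform statistical comparisons on the ΔCt values. Expression reproducibly above the water control can be reported as induction by the secretions.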